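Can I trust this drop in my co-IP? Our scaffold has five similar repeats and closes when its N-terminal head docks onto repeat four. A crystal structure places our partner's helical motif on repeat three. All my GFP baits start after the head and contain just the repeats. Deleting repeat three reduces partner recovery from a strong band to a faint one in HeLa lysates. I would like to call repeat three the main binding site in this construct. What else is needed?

Your reading is the right one, subject to routine controls.

Deletions become misleading when a protein is mostly closed and has other sites hidden within it. Below saturation, recovery roughly follows the sum of each site's accessible fraction divided by its dissociation constant. A deletion that loosens the closed state can then expose more binding than it removes, so the mutant beats wild-type.

Your baits, however, all lack the head that closes this scaffold. The reference construct is already open, and removing a site should leave binding unchanged or reduce it. Finish the mapping as usual.

1. Check that the deletion follows the domain boundaries and that both baits are soluble and run at their expected sizes. A damaged bait can lose binding for trivial reasons.

2. Run the parent, the deletion and GFP alone side by side, with matched partner input and identical washes, in at least three independent experiments.

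3. Using unsaturated exposures, divide the partner signal by the captured bait signal. Show the GFP background too, and avoid quoting a precise fold change if the deletion lies close to it.

4. Delete the partner's motif, or change its most buried hydrophobic residues to alanine. Loss of recovery shows that the interaction needs the motif you crystallised.

5. Pull down the partner with repeat three alone, alongside a repeat predicted not to bind. This tests whether your site is sufficient.

6. If the faint band is reproducibly above background, test the remaining repeats separately, since one may provide a weaker site.

If these checks hold, report repeat three as the main site in the headless scaffold. Keep the claim to that construct, because you have not measured how accessible the site is in the full-length protein.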